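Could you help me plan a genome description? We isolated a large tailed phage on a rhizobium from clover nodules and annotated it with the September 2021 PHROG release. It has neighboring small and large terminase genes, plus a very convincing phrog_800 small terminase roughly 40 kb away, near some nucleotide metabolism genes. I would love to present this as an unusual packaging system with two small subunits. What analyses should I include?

Test that extra gene's identity before writing about packaging. A convincing match inherits any mistake in the family's name, and computational evidence from Kuttervirus suggests phrog_800 is really a deoxynucleoside kinase. Your phage needs its own check.

Compare the protein's profile with pdb70, inspecting alignment coverage, and see whether relatives keep the same neighbors. If kinase structures match most of it, then structure, context and the already filled terminase role all oppose the label. Describe a putative deoxynucleoside kinase, citing the replaced annotation, release and evidence. If the search is inconclusive, leave its function open.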